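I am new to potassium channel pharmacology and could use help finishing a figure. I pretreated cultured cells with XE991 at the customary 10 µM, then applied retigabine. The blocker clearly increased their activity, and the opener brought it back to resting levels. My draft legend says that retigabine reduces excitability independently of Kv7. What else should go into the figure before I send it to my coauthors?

Your legend needs evidence that the channels were actually shut. At that concentration, XE991 suppresses Kv7.4 well enough that retigabine does little. It spares something like half of a Kv7.5-containing current, however, and retigabine can boost this to more than you began with. I would add three panels.

The first should show which subunits dominate, using quantitative PCR with supporting immunostaining.

The second is the decisive one. Show voltage-clamp currents under control conditions, after the blocker, and after both compounds. Divide the current that retigabine adds back by the current that XE991 removed. A ratio around one or greater means the channel has been fully rescued, and your legend would have to change. Kv7.4-expressing cells make a useful contrast.

The third should pair membrane potential with activity at increasing blocker concentrations. Repolarization and quieting that diminish together favor Kv7.

The literature is divided here, so verify this in your culture. Keep the word "independently" only if the response remains after you have measured nearly total inhibition.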